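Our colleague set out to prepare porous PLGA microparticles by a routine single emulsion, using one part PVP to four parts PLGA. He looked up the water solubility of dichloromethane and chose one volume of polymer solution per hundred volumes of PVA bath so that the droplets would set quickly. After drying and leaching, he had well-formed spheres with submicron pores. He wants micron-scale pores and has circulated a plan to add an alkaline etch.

The preparation was tidy, but the oil volume should be corrected before any etch is added. Designing around solubility underestimates the oil needed by a factor of two or so. The bath saturates at an estimated 1–1.5% v/v, whereas this blend develops its largest pores at about 2–2.5%. Submicron pores are what his 1% ratio would be expected to give, and they generally stay submicron after etching. Extending the etch to five minutes risks destroying the cores.

He should instead set oil volume = 0.02 × bath volume and measure it carefully, because pores shrink or vanish once the ratio reaches 3%. Since these boundaries have been seen in only one formulation, he should run 1.5%, 2%, 2.5% and 3% side by side with all other settings unchanged. SEM of several particles per batch will locate his peak, and FTIR will show whether leaching is complete.

If he then wants wider pores, he should increase the PVP share at that ratio. A brief etch is useful only as a finishing step.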